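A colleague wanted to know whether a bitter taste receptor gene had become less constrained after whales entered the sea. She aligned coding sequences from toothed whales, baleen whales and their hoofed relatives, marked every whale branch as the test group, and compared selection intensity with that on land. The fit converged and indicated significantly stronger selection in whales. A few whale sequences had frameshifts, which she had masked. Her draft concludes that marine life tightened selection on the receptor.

The conclusion is premature. RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS, and her labels force all whales to share one K. One lineage can pull that value above 1 while another in the same ocean is significantly relaxed. Good convergence and a small p-value do not exclude this. The frameshifts are a strong warning of mixed regimes or alignment errors, so she should verify them and map them onto the tree.

The essential revision is to test toothed and baleen whales separately. Each run should include that group's internal branches, specify the same land relatives as the reference, and leave the other whales unlabelled. She should correct for the two tests and compare the K estimates as well as the p-values.

If the directions agree, her overall result is a reasonable summary. If they conflict, she should report both, drop the claim about whales in general, and repeat the pooled run without the apparent driver. A nonsignificant group remains inconclusive. Finally, a run without the pseudogenes will help show whether intact copies are relaxed.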